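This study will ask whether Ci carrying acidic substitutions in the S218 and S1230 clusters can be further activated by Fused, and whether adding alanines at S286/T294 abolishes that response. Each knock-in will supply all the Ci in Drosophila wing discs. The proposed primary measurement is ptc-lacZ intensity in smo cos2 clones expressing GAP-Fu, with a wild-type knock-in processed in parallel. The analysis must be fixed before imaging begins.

The proposed measurement will not alone establish loss of response. Without Cos2, stimulation of the acidic variant depends on S286/T294, but variants that fail in that background can still respond when Cos2 is present.

All intensities will be normalized to control anterior-posterior borders from the same experiment. For each allele, we will subtract its own value in plain cos2 clones from its value in smo cos2 clones with GAP-Fu. Tests will be two-sided, since activity can fall. Full-length Ci staining will distinguish reduced abundance from reduced activity.

Every allele will also be assessed in smo clones with GAP-Fu, and at the border in normal versus fu^(mH63) discs, which lack Fu kinase activity. Both are retained because borders can mask partial defects.

Any decrease central to our conclusions will be retested in smo cos2 clones with and without GAP-Fu, then with kinase-dead Fu if it persists. We will presume no mechanism.

If wild type rises but the alanine variant does not, we will call its response abolished only if both assays retaining Cos2 also show none.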